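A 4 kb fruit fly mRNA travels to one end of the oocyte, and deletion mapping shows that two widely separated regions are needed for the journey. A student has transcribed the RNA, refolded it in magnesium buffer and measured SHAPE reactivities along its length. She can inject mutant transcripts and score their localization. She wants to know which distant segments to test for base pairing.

Start with what a reactivity averages. If a fraction f of molecules holds a pairing, then r = f × r(paired) + (1 − f) × r(other). Suppose f is 0.1, paired nucleotides read 0.1, and the others read 1.0. Then r is 0.91.

Folding software converts this into a pairing energy of 2.6 × ln(r + 1) − 0.8 kcal/mol, here about +0.9. A real but rare helix is therefore penalized all along its reactive strand. Suboptimal sampling uses the same penalties, and small parameter changes barely reduce them.

It follows that she also needs a fold free of those penalties. She should fold and sample the whole sequence with and without SHAPE, allowing any pairing distance. She should then reserve injections for shared, SHAPE-only and thermodynamics-only helices, ranking by pairing probability within each class. Reactive strands or local partners should not lower a thermodynamics-only candidate's rank.

How often such candidates are false is unknown, so compensatory mutations must decide. Independent defects multiply. With localization scaled to wild type, a double mutant clearly exceeding both singles and their product supports pairing.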